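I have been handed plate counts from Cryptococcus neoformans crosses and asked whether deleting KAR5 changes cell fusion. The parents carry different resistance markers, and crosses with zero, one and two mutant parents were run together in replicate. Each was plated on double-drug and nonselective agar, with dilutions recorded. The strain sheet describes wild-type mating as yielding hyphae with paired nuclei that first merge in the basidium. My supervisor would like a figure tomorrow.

What has to happen for me to count a colony? Two cells must fuse, and their product must grow. I would worry about the second requirement if these strains normally merged their nuclei soon after mating. That often happens in C. deneoformans, where a kar5 parent can cost two thirds or more of the colonies while cells still fuse well. Being able to make dikaryons does not protect it.

My strains, though, keep their nuclei apart until the basidium. Growing with two separate nuclei is their normal course, and selection acts well before karyogamy is due. Blocking karyogamy gives me no reason to expect a growth penalty on these plates, so the ordinary reading is appropriate and I need no extra imaging.

I will correct each count for dilution, divide double-resistant colonies by total colonies, and express that frequency relative to the wild-type cross from the same run. Then I will plot all three crosses with their replicate values, label the axis as relative cell fusion, and send the figure.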